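Hydrogen atoms along a graphene ribbon's edges keep it flat. They also block the fusion of hydrocarbons into ribbons, so modellers simulating this inside a nanotube weaken the carbon–hydrogen bond. Modest weakening gives ribbons, but more gives curled cages. A setting that helps one requirement can undermine another.

**Exercise**

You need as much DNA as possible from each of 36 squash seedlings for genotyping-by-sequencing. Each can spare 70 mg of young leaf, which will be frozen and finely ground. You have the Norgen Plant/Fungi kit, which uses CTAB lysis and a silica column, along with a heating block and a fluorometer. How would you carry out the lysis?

**Solution**

Lysis can be driven harder, but it is only one requirement for a good yield. Extra drive acts on more than its intended target, so useful output often peaks early. Here heat corresponds to bond weakening, DNA release to fusion, and column binding to keeping the ribbon flat. Heat may dissolve mucilage that hinders binding, although this is unproven. Choosing it to make the most of scarce tissue would cost you DNA.

The analogy can't locate the optimum, but with this kit, young squash leaves give roughly three times as much DNA at room temperature as at the standard 65°C. Add 500 µL Lysis Buffer L and 1 µL RNase A, vortex for 20 seconds, and leave at about 25°C for ten minutes, inverting two or three times. Mix in 100 µL Binding Buffer I, hold on ice for five minutes, and finish as directed.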